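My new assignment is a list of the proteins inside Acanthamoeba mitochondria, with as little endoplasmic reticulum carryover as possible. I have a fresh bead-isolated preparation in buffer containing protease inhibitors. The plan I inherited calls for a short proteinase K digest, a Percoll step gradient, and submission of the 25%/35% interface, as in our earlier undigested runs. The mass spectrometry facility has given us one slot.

The protein list depends above all on which interface I submit, and the inherited plan probably names the wrong one. Digested mitochondria can descend to 35%/50% with both membranes whole, apparently because the enzyme detaches buoyant pieces of other organelles. Sampling the old position could spend our slot on leftover mitochondria and the very contaminants I want to exclude. Bead release gives me no reason to look higher, since beads do not determine the interface.

Here is what I will do.

1. I will wash out the inhibitors and set aside an undigested share.
2. I will combine equal volumes of stock Percoll and double-strength buffer to make 50% Percoll in 0.28 M sucrose, then dilute some with isotonic buffer. From the bottom, each tube gets 2 mL of 50%, 2 mL of 35% and 4 mL of 25%.
3. On small aliquots, I will find a dose that cleaves surface proteins but spares those of the intermembrane space. The main sample gets that dose for 10 minutes at room temperature.
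4. I will chill it, bring PMSF to 0.5 mM, add two volumes of cold buffer with inhibitors, pellet at 12,000 g for 6 minutes and resuspend gently.
5. Both samples will run in swinging buckets at about 42,000 g for 60 minutes at 4 °C.
6. I will take roughly 2 mL from each interface by side puncture, expecting most digested mitochondria in the lower one.
7. Each fraction gets 12 mL of isotonic buffer and a 10-minute spin at 15,000 g.
8. Before submitting anything, I will compare mitochondrial and reticulum markers across the fractions and confirm integrity by protease protection.

Support for this behavior is limited to a single strain, so ours may move less. The facility will receive whichever digested fraction those checks favor.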